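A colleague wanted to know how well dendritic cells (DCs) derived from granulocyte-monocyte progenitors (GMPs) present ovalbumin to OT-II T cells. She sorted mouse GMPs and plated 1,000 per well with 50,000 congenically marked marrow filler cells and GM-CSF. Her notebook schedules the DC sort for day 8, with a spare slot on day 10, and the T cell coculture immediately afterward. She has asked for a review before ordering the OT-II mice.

The DCs in such a well are the end of a developmental sequence, and the starting progenitor determines how long it takes. Monocyte-dendritic cell progenitors (MDPs) give their peak by about day 7, which explains the familiar harvest. GMPs appear to pass through several intermediates, and their DCs peak after the second week. Both of her slots are therefore too early, and she would probably have too few DCs for the coculture.

She should plan a 21-day culture, replacing half the medium with fresh GM-CSF medium every three to four days, and have the mice ready for days 16–21. That window rests on one laboratory's work, so she should count replicate wells on days 7, 14, 17 and 21. Multiplying live cells by the donor fraction and by the DC fraction among donor cells gives the yield to maximize.

At harvest, she should gently pipette off the loose cells and sort live, donor-marked, CD11c+ MHC II-high cells. Most should be CD32b-positive. MHC II-intermediate precursors must stay out of the presentation assay.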